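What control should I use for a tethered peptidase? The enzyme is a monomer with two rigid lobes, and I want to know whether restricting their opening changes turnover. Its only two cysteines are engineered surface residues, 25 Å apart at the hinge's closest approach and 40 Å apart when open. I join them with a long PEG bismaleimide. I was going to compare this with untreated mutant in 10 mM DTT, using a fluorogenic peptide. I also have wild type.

Your untreated mutant in 10 mM DTT is a suitable control.

That choice becomes risky when engineered cysteines come within about 4 Å of each other. They can then form a disulfide that traps the conformation without any reagent, and limited evidence suggests ordinary DTT levels may not release it. Such designs call for a reductant titration alongside chemically crosslinked protein. Your cysteines never come closer than 25 Å, far beyond the reach of a disulfide, so they cannot fasten the hinge by themselves. Go ahead with the standard comparison.

1. Reduce the mutant with fresh DTT, then desalt it into thiol-free buffer near pH 7. Leftover DTT would consume the maleimide.

2. Split the preparation immediately. Add crosslinker to one half and the same volume of solvent to the other. Keep the protein dilute to favor links within a molecule.

3. Quench both halves with DTT and exchange them into identical assay buffer containing 10 mM fresh DTT. This should also keep exposed cysteines from joining separate molecules.

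4. Check the treated material. Use a gel or size-exclusion chromatography to look for oligomers, and peptide mapping by mass spectrometry to confirm that the tether connects the intended sites. Remove oligomers and estimate how much monomer is tethered.

5. Measure protein concentrations again, then collect replicate initial rates with equal enzyme and substrate concentrations. Include wild type to see whether the substitutions themselves alter turnover.

6. Divide the tethered rate by the untreated rate, and report this ratio with its uncertainty and the crosslinking yield.

If the yield is high and the ratio is near one, you can conclude that this tether has little effect on turnover under your conditions. There is no reason to push DTT to 100 mM in search of a different baseline.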